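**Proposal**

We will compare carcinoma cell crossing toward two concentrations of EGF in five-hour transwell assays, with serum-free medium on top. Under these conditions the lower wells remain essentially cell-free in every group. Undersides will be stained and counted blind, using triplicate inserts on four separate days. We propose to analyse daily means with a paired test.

**Review**

The analysis treats one retained surface as the whole yield. That fails when an appreciable share of the target ends up in what is discarded. In day-long transwell assays with serum on both sides, cells can cross and drop off, so membrane counts can conceal differences between treatments.

Here the assay is short, the upper medium lacks serum and, decisively, the lower wells hold essentially no cells in any group. Underside counts therefore represent crossing, and I support the plan as written. Average the three inserts for each concentration, pair the means by day, and report the difference with its confidence interval, treating the four days as the independent replicates.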